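An immunologist would naturally take a Ly6G-positive cell in a mouse for a neutrophil. In the distal colon, however, the epithelial lining expresses Ly6G too. Counting every positive cell overstates infiltration, and a stricter threshold cannot correct for real expression.

Neuroanatomists place similar trust in the antibody SMI-32 as a label for pyramidal neurons. In macaque cortex it also stains some large multipolar cells, probably interneurons, whose receptors can then be assigned to the wrong class. In each field, it takes an unrelated identifier to expose the extra population.

**Exercise**

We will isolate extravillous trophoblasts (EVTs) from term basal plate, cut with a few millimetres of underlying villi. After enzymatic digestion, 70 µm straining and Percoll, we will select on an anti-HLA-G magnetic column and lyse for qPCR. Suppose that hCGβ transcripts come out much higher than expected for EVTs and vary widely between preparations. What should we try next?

**Solution**

Everything that one antibody retains is being called an EVT. Such a definition hands the target the properties of its companions, and repeating the selection may simply recover them again.

HLA-G corresponds to Ly6G and SMI-32, and the likely counterpart of the colon lining and multipolar cells is the hormone-rich syncytiotrophoblast covering the villi. In first-trimester digests, its weakly HLA-G-positive fragments accompany EVTs, whether through binding or trapping. At term this is only a suspicion, but it would explain high, erratic hCGβ.

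Unlike a tissue section, a lysate cannot be rescored cell by cell, so inspect the next eluate before lysis. Examine several hundred objects by bright field with Hoechst, looking for large bodies whose nuclei share one cytoplasm. If they are present, separate them from the small mononucleated cells with a micropipette and assay both pools. If fragments are responsible, the small cells should keep high HLA-G while showing far less hCGβ RNA than the large bodies.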